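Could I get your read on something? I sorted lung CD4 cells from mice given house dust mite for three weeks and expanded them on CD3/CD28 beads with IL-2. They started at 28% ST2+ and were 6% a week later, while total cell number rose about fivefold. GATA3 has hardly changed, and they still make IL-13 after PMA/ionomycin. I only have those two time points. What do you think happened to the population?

My best bet is that the cells turned down ST2 while remaining Th2. Its expression depends on tissue signals, including IL-33, and tends to fall under continuous TCR stimulation. Stable GATA3 and retained IL-13 fit that well.

The other real possibility is that ST2-negative cells outgrew them. For every 100 starting cells, you had 28 positives and now have 30 among 500, so a subset that simply sat there would give the same result. Dilution by non-Th2 cells should have lowered the GATA3-high fraction, but expanding ST2-negative Th2 cells would not. Check that fraction specifically, since activated CD4 cells express some GATA3 anyway. If you didn't exclude Tregs, stain for Foxp3 too, as lung ST2+ cells include Tregs that compete poorly.

The quickest test is to remove the beads and rest the cells for three days in IL-2 and IL-7, with or without 10 ng/ml IL-33. Count them as well as staining. A rebound with little division or death favours downregulation.

To settle it next time, sort ST2-positive and negative cells, label them with CellTrace Violet and culture them separately, checking on days two, four and seven. To preserve the population, try 100 U/ml IL-2 and 25 ng/ml IL-33 from the start, without beads. Lymphoid Th2 cells primed by helminths expand on these cytokines alone, while CD3/CD28 stimulation keeps ST2 low even with IL-33 present. Your lung cells may differ, so compare absolute ST2+ counts with and without beads. I'd withdraw IL-33 overnight from one well before staining because it can internalise its receptor.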